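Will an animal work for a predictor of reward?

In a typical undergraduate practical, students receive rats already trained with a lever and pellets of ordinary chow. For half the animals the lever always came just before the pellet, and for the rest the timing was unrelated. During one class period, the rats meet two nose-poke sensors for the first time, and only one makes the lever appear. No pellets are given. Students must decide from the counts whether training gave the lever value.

Take active minus inactive pokes for every rat, and test whether the paired mean exceeds the unpaired mean. One period is appropriate because the lever predicted chow, and food cues commonly reinforce a new response in the first session.

Ethanol cues are the case requiring about four daily tests, since their effect can emerge late and be limited to lever-approaching rats, for reasons still unsettled. That concern does not arise in this practical. Outcomes do vary by laboratory, so check the size and uncertainty of the class's own difference, then interpret it directly.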